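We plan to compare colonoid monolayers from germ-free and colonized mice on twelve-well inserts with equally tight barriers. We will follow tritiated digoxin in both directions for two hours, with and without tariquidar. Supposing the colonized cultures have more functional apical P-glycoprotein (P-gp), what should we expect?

Best answer: Comparing metabolically different cells raises the question of whether they must help create the signal, since changing that help changes the reading. Malaria drugs can look inactive at doses that harm liver cells, possibly because those cells must clear damaged parasites before counts fall. With calcein-AM, colonization-induced esterases probably brighten colonoids despite increased P-gp, and closed lumens retain exported dye.

That problem needs an activation step, and your probe has none. Tritium is counted regardless of esterase activity, in chambers that you sample separately. Proceed as planned, dividing basolateral-to-apical permeability by the reverse. Expect a higher efflux ratio in the colonized cultures, with tariquidar bringing both groups toward one.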